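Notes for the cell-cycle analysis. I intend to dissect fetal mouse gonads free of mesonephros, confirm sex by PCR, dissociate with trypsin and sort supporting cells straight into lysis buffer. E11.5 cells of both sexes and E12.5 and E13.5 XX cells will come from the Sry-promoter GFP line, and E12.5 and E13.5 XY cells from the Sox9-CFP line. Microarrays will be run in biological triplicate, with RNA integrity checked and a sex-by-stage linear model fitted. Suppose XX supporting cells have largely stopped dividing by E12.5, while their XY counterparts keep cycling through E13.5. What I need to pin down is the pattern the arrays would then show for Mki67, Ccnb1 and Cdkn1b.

Let's start with what the arrays see, which is each transcript's share of the pooled RNA. Mki67 and Ccnb1 messages are abundant in cycling cells and fall within hours of exit, so they should track the dividing fraction. Without a sex difference in cycling, we would expect similar XX and XY values.

Could switching reporters fake a gap? Both label the supporting lineage, with Sry-promoter GFP marking precursors and their XX descendants, and Sox9-CFP marking Sertoli cells. To mimic or erase a severalfold difference, one sort would need a large admixture of other cells, or would have to select strongly by cycle state. That is unlikely, although the switch could colour small changes within XY over time.

Cdkn1b is less direct, because p27 is controlled substantially through translation and protein degradation. Its message can rise with arrest, but a small change would not argue against exit.

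We should therefore see Mki67 and Ccnb1 similar between sexes at E11.5, then clearly lower in XX than XY at E12.5 and E13.5, giving a sex-by-stage interaction. Cdkn1b should run the opposite way, higher in XX, probably by a smaller margin. If the E11.5 precursors are already fairly quiescent, part of the divergence will appear as a rise in XY proliferation transcripts.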